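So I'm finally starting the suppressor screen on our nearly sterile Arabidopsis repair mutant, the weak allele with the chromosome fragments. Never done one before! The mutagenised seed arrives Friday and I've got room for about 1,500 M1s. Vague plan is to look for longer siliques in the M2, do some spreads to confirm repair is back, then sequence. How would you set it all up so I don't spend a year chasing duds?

Your plan works, but I'd put genotyping before spreads, because stray wild-type seed or pollen is the classic dud.

1. Check what was mutagenised. Homozygotes are best if they set enough seed, so count seed on untreated plants now, expecting less after mutagenesis. With a heterozygous parent, you'll need to genotype to find the homozygous mutants.
2. Grow the M1 away from fertile Arabidopsis. Pale sectors on some plants show that the mutagenesis worked.
3. Harvest individually if practical, or in pools of about ten. Treat hits from one pool as siblings until shown otherwise.
4. Screen roughly 15 to 20 M2s per M1, in waves, beside untreated mutants. Keep temperature steady, as weak alleles can fluctuate, and confirm long siliques by counting seeds in ten.
5. Confirm that hits are homozygous for your allele, sequence the gene for intragenic suppressors, and retest fertility in the M3.
6. Spread both divisions. You want five bivalents and clean anaphases I and II. Judge repair on about 50 cells at anaphase II to early telophase II, beside the parent line, since broken chromatids can look whole until sisters separate. Ten intact-looking univalents may hide damage, or just mean that breaks no longer form. Check ploidy too, since skipping a division can restore seed set.
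7. Backcross to the unmutagenised mutant, then sequence about 50 pooled fertile F2s alongside the parent line.

Prioritise genes hit in independent pools, and confirm them with a second allele or complementation.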